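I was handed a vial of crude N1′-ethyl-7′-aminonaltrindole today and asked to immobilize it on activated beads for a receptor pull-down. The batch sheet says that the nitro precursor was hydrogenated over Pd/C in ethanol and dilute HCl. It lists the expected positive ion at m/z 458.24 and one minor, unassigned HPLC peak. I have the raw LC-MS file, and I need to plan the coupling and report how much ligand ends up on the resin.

A loading figure based on this crude could count two different ligands as one, and I could never separate them once they were on the beads. My instinct is to call the minor peak over-reduction, but the HCl matters. It can lead to a monochlorinated amine despite the hydrogen and palladium, probably through substitution on the phenol ring. That amine could couple too.

The precedent is only qualitative and concerns a related compound, so I need evidence from this vial. Adding 33.96 to 458.24 gives 492.20. I will extract that positive ion and look for a coeluting partner at 494.20 with about a third of its intensity, normally away from the target peak. I will also check 460.26 for over-reduction and 474.24 for hydroxylamine.

If the chlorine pattern appears, I will purify the amine and repeat the LC-MS before coupling. Only then will I estimate loading from the amine offered minus the amine recovered in the supernatant and washes. I will also request that future batches use the free base and acetic acid instead of HCl.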